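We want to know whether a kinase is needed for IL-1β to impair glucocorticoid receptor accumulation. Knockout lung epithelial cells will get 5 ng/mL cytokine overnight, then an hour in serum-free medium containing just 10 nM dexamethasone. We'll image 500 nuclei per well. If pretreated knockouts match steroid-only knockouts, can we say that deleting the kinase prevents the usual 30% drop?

You would be comparing your result with an effect size borrowed from elsewhere. Such a number belongs to a particular exposure schedule, and an effect that takes all night to develop may not outlast its trigger by an hour.

Your challenge omits IL-1β, so unedited cells should look protected too. You could credit the deletion with something that the medium change did, and the result would say nothing about the kinase.

The 30% drop occurs when IL-1β is present overnight and during the steroid challenge. For unknown reasons, neither exposure alone clearly lowers nuclear receptor. Add 5 ng/mL IL-1β to the challenge, and run parental cells alongside, normalising each line to its own steroid-only wells. Claim protection only if the parental cells fall to around 70% and the knockouts fall significantly less.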